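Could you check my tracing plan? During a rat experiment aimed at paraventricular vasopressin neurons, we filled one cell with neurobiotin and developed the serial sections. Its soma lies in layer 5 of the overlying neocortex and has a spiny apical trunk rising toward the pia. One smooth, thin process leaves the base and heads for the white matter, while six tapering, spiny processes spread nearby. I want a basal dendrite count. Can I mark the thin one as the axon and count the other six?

Yes, go ahead. Naming one axon and treating the remainder as dendrites is risky in vasopressin magnocellular neurons, which can send several axon-like processes from the soma and proximal dendrites. Your cell's cortical position and apical trunk identify a pyramidal neuron, which normally has a single axon, and your description fits that pattern. Trace the smooth descending process as the axon and its branches as collaterals. Follow the spiny processes through neighboring sections as usual, and report six primary basal dendrites, with the apical tree listed separately.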